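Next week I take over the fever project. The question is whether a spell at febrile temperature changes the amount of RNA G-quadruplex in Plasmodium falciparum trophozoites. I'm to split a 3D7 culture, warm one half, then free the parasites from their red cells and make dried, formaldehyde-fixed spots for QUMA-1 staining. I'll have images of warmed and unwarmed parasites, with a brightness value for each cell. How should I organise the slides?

Two slides won't be enough. In these fixed parasites, a large part of the dye's signal is DNase-sensitive and appears nuclear, so I'd be overstating RNA if I used whole-cell brightness. A change after warming needn't involve RNA at all. With only limited, qualitative evidence, I have no standard fraction to subtract.

That makes six slides per replicate, because each temperature needs a DNase, an RNase and a buffer treatment. After permeabilising, I'll give them 1 h at 37°C. The DNase goes on at 0.12 U/µl, and the RNase mix is 5 U RNase A with 20 U RNase T1. Three 5 min PBS washes follow, the last containing 1 µM QUMA-1 and 2 µg/ml DAPI, and then an RNase-free water rinse.

I'll photograph stage-matched parasites without touching the settings, and let DAPI tell me whether the DNA was digested. Faint RNA staining wouldn't mean quadruplexes are absent. My temperature comparison will use only what RNase erases and DNase leaves, written up as candidate RNA quadruplex signal.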